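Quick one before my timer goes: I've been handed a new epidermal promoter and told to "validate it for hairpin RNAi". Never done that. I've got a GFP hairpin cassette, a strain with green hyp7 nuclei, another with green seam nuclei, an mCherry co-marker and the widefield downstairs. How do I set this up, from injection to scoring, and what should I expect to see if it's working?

Drive the GFP hairpin from the new promoter and see which nuclei go dark. Allow two to three weeks.

1. Clone the promoter upstream of the hairpin and sequence the plasmid. Check that the hairpin matches your reporters' GFP, since recoded versions can escape.
2. Inject 15 to 20 young adults of each strain with about 20 ng/µl hairpin, your mCherry marker (2 to 5 ng/µl if it's myo-2) and carrier DNA to 100 ng/µl. Make marker-only controls too.
3. Single the red F1s and keep three transmitting lines per strain.
4. At 20°C, image about 30 red L4s per line, plus non-red siblings and controls, using one nonsaturating exposure per reporter, set on the siblings. Add younger larvae if timing matters.
5. Score nuclei blind as bright, dim or absent, using transmitted light to confirm the cells remain.

A hyp7-specific promoter should dim hyp7 and spare the seam, a seam promoter should probably do the reverse, and a general epidermal one should dim both. Your ordinary strains are fine, since a hyp7 hairpin, as with the dpy-7syn1 driver, can leave the seam bright despite systemic RNAi. Controls should stay bright, and some variation among carriers is normal.

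Hairpins do spread in some setups, so if both dim, repeat in sid-1. Restored signal in one tissue means spread, while continued silencing suggests the promoter is active in both. If neither dims, try 50 ng/µl, use GFP feeding RNAi as a positive control, and check that the promoter can drive mCherry.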